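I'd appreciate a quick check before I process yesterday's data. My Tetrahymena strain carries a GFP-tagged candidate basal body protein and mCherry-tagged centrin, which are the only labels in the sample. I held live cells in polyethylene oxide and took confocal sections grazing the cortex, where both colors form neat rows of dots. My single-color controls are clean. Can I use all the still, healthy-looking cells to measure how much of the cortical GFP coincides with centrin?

Yes, use them all. Extra selection is needed when immobilized Tetrahymena are stained with FM4-64, because apparent multivesicular phagosomes can develop over time, notably in polyethylene oxide, and collect dye that passes for endosomal signal. In that experiment you would keep only cells with few or none. Your reference is centrin at the cortex, and there is no membrane dye to accumulate. Subtract background, threshold each color, and divide the GFP intensity lying within both masks by that within the GFP mask. Then summarize the values by culture.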